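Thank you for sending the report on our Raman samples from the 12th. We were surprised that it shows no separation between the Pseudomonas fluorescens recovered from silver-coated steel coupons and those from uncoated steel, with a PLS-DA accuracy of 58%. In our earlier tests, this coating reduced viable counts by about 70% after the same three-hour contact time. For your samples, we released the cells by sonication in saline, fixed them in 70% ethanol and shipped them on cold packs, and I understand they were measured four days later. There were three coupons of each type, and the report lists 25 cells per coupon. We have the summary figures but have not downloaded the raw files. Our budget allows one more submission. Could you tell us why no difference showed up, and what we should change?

The likeliest cause is the 70% ethanol, which extracts lipids, leaks cell contents and denatures proteins, masking silver damage. Sonication may also have recovered mainly intact survivors, or cells killed within three hours may have changed little chemically. The summary cannot separate these possibilities, and 58% from six coupons is consistent with chance, so it doesn't contradict your counts.

1. Download the raw files first and compare individual spectra by coupon. Weak signals would suggest a preparation or measurement problem, while a distinct subgroup would suggest that averaging hid a response. Also look for exposed cells on both sides of the controls, since opposite shifts cancel and can defeat a linear model like PLS-DA. That is only a possibility with silver, but if it recurs across coupons, ask us to classify the cells individually with a nonlinear model.

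2. Before resubmitting, compare plate counts, total counts and live/dead staining after sonication, and stain the coupons too. If damaged cells stay behind, ask about measuring directly on the steel.

3. Replace ethanol with 2% formaldehyde for 15 to 30 minutes, wash, ship chilled and book next-day measurement.

4. Send five or six coupons per type across three independent cultures, with about 50 cells each, and request validation that holds out whole cultures.

5. Include cells treated with silver nitrate to a similar kill, plus untreated partners. If only these separate, the coating's spectral effect is too small at three hours.

If your checks show few damaged cells being recovered, pilot a longer contact time before spending the last submission.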